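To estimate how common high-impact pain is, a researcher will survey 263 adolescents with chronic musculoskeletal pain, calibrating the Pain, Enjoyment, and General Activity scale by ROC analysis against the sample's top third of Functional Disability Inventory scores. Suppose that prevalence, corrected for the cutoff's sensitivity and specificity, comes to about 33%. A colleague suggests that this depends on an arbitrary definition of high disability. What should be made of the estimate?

The 33% says essentially nothing about how common high-impact pain is, because the method fixes that result in advance. The colleague is right, and the problem goes beyond an arbitrary threshold.

Defining high disability as the top third makes about 88 of the 263 adolescents cases, however mildly or severely affected the group is. Sensitivity and specificity are then measured against that same classification. The usual correction is (proportion screening positive + specificity − 1) divided by (sensitivity + specificity − 1), and in the calibration sample it returns exactly the proportion labelled as cases. Choosing the top quarter would have produced 25%, and choosing the top half would have produced 50%, apart from tied scores.

The ROC analysis can still show how well the short scale identifies the more disabled members of this sample. To estimate prevalence, the researcher needs a criterion fixed independently of the sample, such as an established severe-disability threshold on the Functional Disability Inventory. Those scores are already being collected, so the proportion meeting it can be reported directly, with a confidence interval.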